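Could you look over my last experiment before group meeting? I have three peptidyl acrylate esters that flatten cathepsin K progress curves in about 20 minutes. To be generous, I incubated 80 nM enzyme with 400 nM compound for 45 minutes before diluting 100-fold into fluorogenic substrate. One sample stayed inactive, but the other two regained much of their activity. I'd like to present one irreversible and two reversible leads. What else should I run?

What catches my eye is that acrylate esters are weak electrophiles, and yours had just 45 minutes to react. A flat progress curve means the enzyme is occupied, possibly in a tight complex that needs hours to become permanent. Your three compounds might share a mechanism and differ only in speed, as close analogues can.

Keep your concentrations, but incubate for 1 hour and for 12 hours. Give each duration its own vehicle tube and known reversible and irreversible inhibitors. Check that the compounds and cathepsin K survive the wait. Comparing against fresh enzyme would count ordinary decay as inactivation.

Dilute 100-fold into substrate at about five times Km, then divide each final slope by that of the equally aged vehicle. Call a lead reversible over this period only if that fraction stays substantial and steady. If it heads towards zero, write "provisionally slow irreversible", adding later points if needed. Because slow release also gives low recovery, look for upward curvature and seek an adduct by native mass spectrometry after removing free compound.

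For the meeting, label those two leads "undetermined at 45 minutes".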